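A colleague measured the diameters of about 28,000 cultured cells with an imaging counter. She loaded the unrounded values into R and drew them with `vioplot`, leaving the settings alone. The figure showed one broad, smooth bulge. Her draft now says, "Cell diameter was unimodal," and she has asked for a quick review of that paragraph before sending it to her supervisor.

Two overlapping peaks can merge when smoothed, even with tens of thousands of measurements. Default `vioplot` can draw one bulge for equal groups about 2.5 within-group standard deviations apart, so her figure cannot justify "unimodal".

She should run `diptest::dip.test(x)` on the diameters and redraw them with `DataVisualizations::MDplot(x)`. A small p-value is evidence against a single mode, whatever the violin shows. If neither check finds anything, she should write "no evidence of multimodality", name both functions, and state what separation they detect in simulated samples as large as hers.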